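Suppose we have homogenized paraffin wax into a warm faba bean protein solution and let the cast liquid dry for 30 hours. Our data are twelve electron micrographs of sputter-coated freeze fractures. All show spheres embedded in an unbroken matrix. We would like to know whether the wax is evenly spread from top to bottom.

We can work out the necessary measurement from a balance. Wax is free to move while the film is wet, so afterward:

Total wax = interior wax + top wax + bottom wax.

Even dispersion requires that neither surface term represent an excess. The spheres establish only that the interior term exceeds zero. Could the absence of seams eliminate the others? That would require every change in composition to alter the fracture's relief, which need not happen. More fracture images would share this weakness. Nor can buoyancy eliminate the bottom term, since wax that creams in a vial can still accumulate beneath a film.

We therefore need lipid contrast across the depth. Dye the paraffin with Sudan III, repeat the casting, and view sections by differential interference contrast near 200×, using a paraffin-free film to recognize edge artifacts. Check each surface term separately by scanning several fields of that face in the electron microscope.

Bands plus spheres imply partial stratification. Uniform color with no surface buildup supports dispersion. This argument shows that layers can be missed, but direct evidence is sparse, so our own sections must decide.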